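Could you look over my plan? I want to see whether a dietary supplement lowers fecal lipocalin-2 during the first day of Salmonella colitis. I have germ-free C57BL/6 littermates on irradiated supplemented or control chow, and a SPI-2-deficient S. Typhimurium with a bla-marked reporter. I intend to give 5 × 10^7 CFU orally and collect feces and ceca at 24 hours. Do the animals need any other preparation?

Most people would infect these mice directly and sample the next day, and that is right here.

Preparation becomes a concern when a SPI-2 mutant goes into specific-pathogen-free mice. Their microbiota must first be thinned, and the community left by streptomycin can permit heavy colonization with little day-one inflammation. In those animals, ampicillin is the more reliable pretreatment for a resistant strain.

Your mice are germ-free. They have no residents to clear or reshape, and the difference between the drugs disappears without a microbiota. You need neither antibiotic, whatever marker your reporter carries.

Confirm germ-free status as you normally would, take baseline pellets, and infect as planned. At 24 hours, measure fecal CFU and lipocalin-2 and score the cecal sections blind. Check that mice on control chow have gone from a low baseline to clear inflammation, then compare the diets. The bacterial counts will help you tell whether any drop in lipocalin-2 comes with reduced colonization.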